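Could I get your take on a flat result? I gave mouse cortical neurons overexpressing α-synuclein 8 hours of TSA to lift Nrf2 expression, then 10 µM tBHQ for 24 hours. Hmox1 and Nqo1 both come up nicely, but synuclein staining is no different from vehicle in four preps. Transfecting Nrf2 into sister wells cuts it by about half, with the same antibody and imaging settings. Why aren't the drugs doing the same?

My best bet is tBHQ itself. Cortical neurons have weak antioxidant defences, and even 10 µM stresses them. It can redox cycle and modify proteins besides Keap1, so it may induce Nrf2 targets while adding enough stress to cancel any clearance, though that mechanism is unproven. I'd keep the TSA and switch to the more potent CDDO-TFEA, which can lower synuclein once Nrf2 is de-repressed. These are the possibilities, likeliest first:

1. tBHQ is offsetting the benefit. Try CDDO-TFEA at 30, 100 and 250 nM for 24 hours after the same TSA pulse. Compare it with tBHQ at similar Nqo1 induction, measuring the stress gene Jun at 8 hours, since Jun rises independently of Nrf2. Pick an effective dose without Jun induction, neurite beading or cell loss. I'd expect 250 nM to suit, but it is still an electrophile, so check. More tBHQ will kill neurons.

2. The induction is in astrocytes. They respond much more strongly than cortical neurons, so a few can dominate bulk qPCR. Co-stain NQO1 or HO-1 with MAP2 and GFAP. If only glia respond, retitrate TSA against the neuronal signal.

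3. The exposure is too short. Synuclein turns over slowly, and transfection supplies Nrf2 continuously. Although 24 hours can be enough with CDDO-TFEA, read at 48 and 72 hours too, refreshing the activator with a half medium change.

4. TSA is raising synuclein production. HDAC inhibitors often boost transgene expression, particularly from CMV promoters. If TSA alone raises synuclein mRNA or staining, use it as your comparator, and shorten the pulse and wash it out.

For the next plate, run vehicle, TSA alone, CDDO-TFEA alone, TSA plus tBHQ, and TSA plus the CDDO-TFEA doses, all with matched DMSO. Include Nrf2-transfected wells given vehicle, TSA or tBHQ, since these separate the causes fastest. If either drug blunts the transfection benefit, it is working against you. If neither does, look to weak or brief activation in the neurons. Count surviving neurons as well as measuring synuclein per cell, because losing the highest expressers can look like clearance.

If CDDO-TFEA also fails, try a noncovalent Keap1 inhibitor such as KI696, or Keap1 knockdown, after TSA. Failure there too would suggest that these neurons can't make enough endogenous Nrf2 to match transfection.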